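Dear student,

Functions that share a structure are hard to remove one at a time. Pharmacologists mutate the surface where two BRAF kinases pair, to ask whether a drug's effect needs pairing. Yet the mutation also weakens binding of some drugs, probably by influencing their pocket's shape. A lost response may then just mean less drug bound.

That brings me to your project.

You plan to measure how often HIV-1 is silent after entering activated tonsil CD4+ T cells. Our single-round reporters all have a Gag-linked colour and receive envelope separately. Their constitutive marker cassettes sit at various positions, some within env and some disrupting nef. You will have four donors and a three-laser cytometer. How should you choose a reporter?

Ask what else each supposedly spare region supports, since that may be damaged too. The interior of env looks as safely remote from transcription as BRAF's interface does from its pocket. However, it lies between the tat/rev coding exons. A promoter cassette there can leave too little Tat for transcription and too little Rev for RNA export, so you would overestimate silence.

Take a reporter with the cassette beyond both second exons, near the env/nef junction, and accept losing Nef. Experience varies between labs, and that site isn't neutral either, so compare it with its parent by transfection and RT-qPCR. Measure tat/rev against gag, then tat and rev separately. Higher inocula lower apparent latency, so compare candidates only at equal percentages of transduced cells.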